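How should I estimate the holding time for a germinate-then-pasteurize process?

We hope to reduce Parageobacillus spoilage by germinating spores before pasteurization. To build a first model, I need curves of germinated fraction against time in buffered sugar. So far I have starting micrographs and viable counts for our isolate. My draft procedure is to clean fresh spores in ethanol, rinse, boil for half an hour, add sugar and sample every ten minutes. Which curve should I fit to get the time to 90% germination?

Best answer: Change the preparation first, or you may have no curve to fit. Ethanol cleanup is itself an activation. Following it with your boil can hold four-hour germination to roughly 5% or lower, even though either treatment works alone. Rinsing in between does not help. You could end up rejecting your process because of how you prepared the test spores.

1. Grow three independent spore crops for four days at 55 °C. Harvesting on day one or two, or moving 5 °C either way, can remove the response. Week-old crops may stop responding to lactose.

2. Use just one activation for your curves. Give 50% ethanol for an hour at 25 °C and four water rinses, or give water-washed spores 30 minutes at 100 °C and chill them on ice. Rinsing alone will not activate them. Look up the history of any borrowed stock before boiling it.

3. To choose, divide each crop into untreated, ethanol, heat and ethanol-then-heat tubes. Hold each at 55 °C in buffer with and without 100 mM glucose, usually a stronger trigger than lactose or casein hydrolysate.

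4. Classify 100–150 spores per sample by phase contrast at the start and after four hours. With n counted, p = (dark + grey)/n, and its standard error is √[p(1−p)/n]. Anything under about 5% is below quantification.

5. If nothing happens, check viability on rich agar, and look at both single treatments before writing off the sugar.

6. Begin your ten-minute sampling once you have a responsive treatment, and see whether it reaches 90% at all.

The evidence covers few strains and does not extend to real foods, gentler heating or longer holds. Repeat the four-tube check in your product before trusting a holding time derived in buffer.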